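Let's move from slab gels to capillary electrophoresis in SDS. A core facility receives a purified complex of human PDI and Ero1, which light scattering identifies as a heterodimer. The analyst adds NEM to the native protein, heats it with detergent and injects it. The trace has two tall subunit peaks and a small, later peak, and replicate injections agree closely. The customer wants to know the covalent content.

Calling that small peak the covalent content could put you several times too low. The capillary faithfully measures whatever survived in the sample vial. PDI carries a resolving cysteine next to the intermolecular disulfide, and the folded complex seems to shield it from NEM. Add detergent and heat, and this thiol can release the partner before anything is injected. Neither tight replicates nor a flat response to increasing NEM will reveal the loss.

What should the analyst do? First, run a reduced sample and convert the peak areas to a molar ratio. Second, compare equal loads and compute one minus the ratio of nonreduced to reduced monomer area. Equimolar partners with little apparent linkage should raise suspicion. Third, and most important, request complex made with PDI whose resolving Cys400 has been changed to alanine, and prepare it identically. If the late peak grows substantially at the same migration time, that cysteine is implicated.

The customer should receive all three results, with wild-type linkage labeled as a minimum. Explain that the mutant can lock in a short-lived bond, so the exact native fraction remains open.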